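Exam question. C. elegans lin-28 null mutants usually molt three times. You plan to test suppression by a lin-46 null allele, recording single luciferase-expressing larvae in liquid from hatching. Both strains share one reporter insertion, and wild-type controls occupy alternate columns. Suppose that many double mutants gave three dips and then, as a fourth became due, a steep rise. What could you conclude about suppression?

Model answer. Reporter position effects cannot explain a strain difference, because the insertion is shared.

The weakness is that events are counted through a sign of their normal execution. Such a count omits any event that begins but goes wrong, so a failed attempt looks like no attempt.

The sign here is the dip that occurs when feeding pauses. Counting three, and dismissing the rise as vulval bursting, would suggest that these animals left the molting cycle early and died. Suppression would be underestimated.

In this double mutant, a rise in place of a dip can mark a molt in which the pharyngeal cuticle fails to shed. The source of the extra light is unknown, and the trace alone proves neither bursting nor immediate death.

I would stop a run after the rises and examine those very animals by DIC, alongside double mutants with normal traces. Plate-grown siblings cannot substitute, as they look normal. Old cuticle attached through the mouth plug, sometimes with a partly torn-out pharynx, indicates failed shedding, whereas tissue protruding through the vulva indicates bursting. If the heads confirm failed shedding, I would report three completed molts and four attempted, which is partial suppression in liquid culture.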